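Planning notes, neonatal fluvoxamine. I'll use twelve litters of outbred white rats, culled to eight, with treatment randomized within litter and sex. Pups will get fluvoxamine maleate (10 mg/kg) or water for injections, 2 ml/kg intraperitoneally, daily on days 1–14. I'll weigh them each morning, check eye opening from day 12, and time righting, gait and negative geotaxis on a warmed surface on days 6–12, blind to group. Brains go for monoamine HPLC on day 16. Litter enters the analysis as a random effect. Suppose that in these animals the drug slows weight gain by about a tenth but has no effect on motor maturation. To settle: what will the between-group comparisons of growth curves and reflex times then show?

Randomizing within litter and sex means that each treated pup is compared with siblings sharing its dam, nest and handling. Culling to eight evens out the milk supply, and the litter random effect absorbs much of the remaining variation between families. I will have 96 pups, about 48 per group, with repeated measurements nested within pup.

Controls should grow from roughly 6 g to roughly 30 g by day 14. Losing a tenth of that gain leaves treated pups about 2.4 g lighter. If the within-litter standard deviation is around 2 g, the standard error of the group difference is about 0.4 g, so the deficit should be easy to detect.

Could being lighter slow the reflexes and mimic a motor effect? That would take growth restriction severe enough to weaken the pups, or enough extra heat loss to make them sluggish. During testing on days 6–12, they will be only about 5–8% lighter, which is within the ordinary spread among littermates and well short of serious undernutrition. The warmed surface takes care of cooling, and blind timing keeps my expectations out of the scores. Any effect of size should be small beside the trial-to-trial scatter of these tests.

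The growth curves should therefore start together and gradually separate, giving a clear treatment-by-age interaction, with fluvoxamine pups roughly 8% lighter at the end of dosing. Righting, gait and negative geotaxis times should shorten with age along overlapping curves, with no consistent treatment effect or treatment-by-age interaction. An isolated difference on one test day would be unsurprising by chance. I will report slower growth without a detectable motor delay, giving confidence intervals for the reflex differences to show how large a delay the data exclude.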